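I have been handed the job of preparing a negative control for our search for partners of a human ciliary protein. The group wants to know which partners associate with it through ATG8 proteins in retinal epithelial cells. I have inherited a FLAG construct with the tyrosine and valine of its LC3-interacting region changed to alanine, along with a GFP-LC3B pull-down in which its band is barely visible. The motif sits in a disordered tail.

That blot arose from offering the protein a single bait, so it tells me only about LC3B. My control could still bind other paralogs and recruit partners normally. I will also delete residues −1 through +8, counting the tyrosine as zero, then compare both mutants with wild type against LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2, correcting for input and bait recovery. A usable control must show strong loss wherever wild type binds. Evidence for such deletions is thin, so mine needs testing too. If both pass, I will keep the alanines.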